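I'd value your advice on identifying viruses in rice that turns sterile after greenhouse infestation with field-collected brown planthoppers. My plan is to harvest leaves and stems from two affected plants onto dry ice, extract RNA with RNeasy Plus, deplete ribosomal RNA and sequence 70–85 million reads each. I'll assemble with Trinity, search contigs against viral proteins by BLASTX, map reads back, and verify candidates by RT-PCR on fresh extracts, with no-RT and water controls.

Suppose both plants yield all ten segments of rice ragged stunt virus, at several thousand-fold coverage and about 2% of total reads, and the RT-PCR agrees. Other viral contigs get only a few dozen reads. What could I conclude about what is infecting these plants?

Let's put numbers on the signal. Two percent of about 80 million reads is 1.6 million. At roughly 100 bases each over a 26 kb genome, we get about 6,000-fold coverage, so the figures agree. The other contigs are tens of thousands of times lower in read count.

Could we be sequencing honeydew, eggs or insect fragments? The virus does multiply in planthoppers, so some could be on the plants. But suppose, generously, that insect material supplied a thousandth of our non-ribosomal RNA and that a tenth of that was viral. We would get 0.01% of reads, roughly 200 times too little. Reaching 2% would require substantial insect tissue in both samples, with abundant planthopper transcripts in the assemblies. Surface residue could easily explain a few dozen reads, but it is a poor explanation for all ten segments at this depth. Rice is also an established host, and this planthopper is the known vector.

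Could the dominant virus have crowded out another? It uses only 2% of our reads, so sensitivity is barely affected, although a very scarce, unevenly distributed or highly divergent virus could still escape us.

We can conclude that both plants are infected with rice ragged stunt virus, by far the dominant virus detected in the sampled tissues. The RT-PCR on fresh extracts also argues against a library artefact. The trace contigs remain unconfirmed and do not establish co-infection. The virus is a strong candidate for the sterility, since it is known to impair panicle development and grain filling, but proving that would need a comparison with plants exposed to virus-free planthoppers.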